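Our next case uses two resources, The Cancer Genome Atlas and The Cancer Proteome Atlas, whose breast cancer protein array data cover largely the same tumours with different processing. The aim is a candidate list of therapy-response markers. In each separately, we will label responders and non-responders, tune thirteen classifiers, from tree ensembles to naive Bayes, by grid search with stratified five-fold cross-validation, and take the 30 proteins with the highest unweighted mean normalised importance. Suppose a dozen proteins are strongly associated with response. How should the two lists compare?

Let's start with what goes into the two analyses: largely the same tumours, antibody measurements and response labels. Processing changes centring, batch correction and perhaps which proteins are retained, but it should mostly preserve a strong difference between responders and non-responders.

Now suppose we end up with a wrong panel despite good cross-validation. Working backwards, we reach the importance average, which classifier accuracy doesn't check. A poor model gets the same vote as a good one, so could it scramble the ranking? With comparably normalised importances, each supplies a thirteenth of the total. To push a strong protein out of the top 30, several models would have to overlook it and agree on the same weaker alternatives. Unstable models tend to scatter their errors, while strong associations register across most model families. Correlated proteins can split the credit, but 30 places leave room for a dozen signals. We should expect averaging to shuffle ranks and change borderline entries, with little effect on the core.

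One step further back, we reach the shared patients. A chance association, or one reflecting tumour subtype, is present in both resources and can survive cross-validation in both. That is unlikely to displace our strong proteins, but it could easily supply some of the other eighteen or so entries. It matters if we treat every shared protein as confirmed, and much less if we only want candidates.

So we should see substantial overlap, with most or all of the dozen near the top of both lists, provided both datasets include them. Some weaker entries will match too, and disagreements will cluster near the cutoff. For scale, with roughly 200 proteins, two random lists would share only four or five. We can go ahead as planned, reading agreement as robustness to processing and leaving confirmation to different patients.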